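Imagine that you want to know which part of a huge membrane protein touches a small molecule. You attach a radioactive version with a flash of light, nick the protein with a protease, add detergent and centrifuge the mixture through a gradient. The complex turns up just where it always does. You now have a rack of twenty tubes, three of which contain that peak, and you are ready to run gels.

Sedimentation is rather insensitive to lost mass. With shape and density fixed, it goes as mass to the two-thirds power, so an eighth of your complex could be missing and the peak would move roughly one tube. That eighth might carry much of the radioactivity. We have little evidence on how often this happens, which is why you look.

So run all twenty tubes and the pellet, detecting protein and label. Do that for uncut material and for digests labeled with and without competitor. The top tubes may be full of other labeled proteins, so identify every competable band by sequencing or mass spectrometry. One could be yours.

Then add up each target fragment's competable signal, allowing for loading. If a fraction f belongs to departed regions, your peak percentages need multiplying by one minus f. Check the total against uncut protein. Finally, put a labeled digest of purified protein straight on a gel. Purification can alter the pattern, but labeled bands that your peak lacks suggest something fell off.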